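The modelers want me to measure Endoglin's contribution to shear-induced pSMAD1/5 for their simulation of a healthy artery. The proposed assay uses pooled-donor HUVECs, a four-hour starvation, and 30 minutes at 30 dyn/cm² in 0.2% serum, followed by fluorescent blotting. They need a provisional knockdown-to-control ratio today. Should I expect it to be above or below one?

This number will be measured at one input level and used at a much higher one. A component that improves sensitivity matters greatly at the bottom of a dose-response curve, but may contribute little on the plateau. Our medium would have about five hundred times less BMP9 than serum, probably magnifying Endoglin's help with capture. I'd get a ratio below one, and the simulated artery would inherit an exaggerated dependence.

No single ratio will do. In 20% serum, I expect roughly one at 30 minutes and more than one at 24 hours. The curve doesn't explain that late rise, which is simply how these cells behave.

I'll send all three expectations, labeled as HUVEC behavior. For the actual parameters, I'll leave cells unstarved in complete medium with 20% serum, include static controls in that medium, and measure the acute and day-long ratios separately.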